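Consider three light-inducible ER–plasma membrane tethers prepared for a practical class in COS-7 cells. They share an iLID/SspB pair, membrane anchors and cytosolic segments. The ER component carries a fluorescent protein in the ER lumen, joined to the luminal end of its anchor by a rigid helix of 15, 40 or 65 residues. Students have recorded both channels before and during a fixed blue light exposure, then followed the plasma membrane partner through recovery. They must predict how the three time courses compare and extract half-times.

A hasty answer would rank these constructs by helix length, predicting a difference that their design gives no reason to expect. Length matters when a rigid spacer lies between the two membranes. Lengthening such a spacer makes contacts form faster, grow larger, dissolve more slowly and level off higher, contrary to arguments from effective concentration.

These helices lie inside the ER. The bridge across the cytosol is identical, so the ordinary prediction stands: all three should behave alike at equal expression and illumination. Analyze them in the standard way.

1. Estimate the gap from the dimerizer and any cytosolic spacers on either membrane, allowing 0.15 nm per helical residue. Luminal residues contribute nothing, so one estimate serves all three.
2. Select cells with similar expression and confirm equal light delivery. Higher expression enlarges contacts, while brighter light mainly adds contacts and speeds both formation and recovery.
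3. Apply a top-hat filter and an Otsu threshold to the plasma membrane partner's channel, since ER structures can resemble puncta. Exclude pre-existing intracellular spots. Record area fraction, mean size and density.
4. Fit the rising area fraction with A(t) = A₀ + ΔA(1 − exp(−k_on·t)), where A₀ is the baseline. Fit the decline with A(t) = P + (A_peak − P)exp(−k_off·t), letting the plateau P vary. Report each half-time as ln2/k and the residual fraction as (P − A₀)/(A_peak − A₀).
5. Confirm that recovery was imaged at a non-activating wavelength and for long enough to show a stable plateau. It should take minutes. Any second exposure must wait for a return to baseline.

Draw one predicted curve for the three constructs. If the fitted values agree within the variation between cells, report similar kinetics. If one construct stands apart, examine its expression and localization first.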